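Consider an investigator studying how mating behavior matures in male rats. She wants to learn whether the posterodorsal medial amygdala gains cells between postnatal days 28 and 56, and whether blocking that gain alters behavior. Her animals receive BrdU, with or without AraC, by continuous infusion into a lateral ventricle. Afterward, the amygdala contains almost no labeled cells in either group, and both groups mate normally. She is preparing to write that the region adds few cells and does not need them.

Drugs placed in the ventricles do not reach all parts of the brain equally. In rats, infused BrdU and AraC act chiefly on periventricular progenitors and appear neither to label nor to reduce new cells in the medial amygdala. Four weeks of pumping does not seem to overcome this, probably because clearance outpaces penetration. The evidence is qualitative, and other regions must be tested individually.

Neither of the investigator's conclusions therefore follows. Her sections would look empty if BrdU missed the progenitors, and her rats would mate normally if AraC missed them too.

A sound design begins by asking where the target's progenitors divide. When this is unknown and the target is lateral, assume that ventricular delivery misses them. Remove BrdU from the pump and give it intraperitoneally to both groups, once a day across the treatment period. Doses of 50–200 mg/kg reflect general practice, and the best choice is the lowest that yields dependable counts without slowing growth. Because each injection labels for only a short time, the counts are a relative index of cell addition.

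Changing the route of the label leaves the larger difficulty untouched, since AraC may still have almost no effect in the target. Before the main experiment, compare AraC with vehicle under systemic labeling. Count the amygdala and a periventricular reference, such as the anteroventral periventricular nucleus, and calculate for each:

Knockdown = 1 − (mean AraC count ÷ mean vehicle count).

Knockdown at both sites permits the behavioral work to begin. Its absence at both calls for a review of delivery and dose. Knockdown confined to the reference means that the pump works but probably misses the amygdala's progenitors, leaving a choice between another target and local infusion with its own validation. Normal mating becomes informative only after a local loss of new cells has been demonstrated.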